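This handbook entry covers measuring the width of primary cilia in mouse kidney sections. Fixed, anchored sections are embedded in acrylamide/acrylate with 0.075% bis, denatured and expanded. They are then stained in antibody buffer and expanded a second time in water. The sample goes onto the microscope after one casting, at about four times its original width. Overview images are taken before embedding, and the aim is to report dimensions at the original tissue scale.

Follow the ordinary expansion procedure, with no extra chemical treatment between the two swellings.

Extra treatment becomes relevant when a new gel is polymerized inside an uncleaved one. Bis that has reacted at only one end leaves vinyl groups on the old network, and the new chains can bond to them. In that design, the groups are consumed between castings with ammonium persulfate and TEMED in monomer-free water. These sections undergo only one casting. Their second expansion is the same network taking up water again, so there is no new network to become attached.

1. Choose recognizable landmarks in the overview images, such as glomeruli and tubule outlines. You will need the same points to calculate the scale.
2. Infiltrate the anchored section with gel solution and let it polymerize completely. The network must run throughout the tissue to carry it outward evenly.
3. Denature the tissue. Structures that remain mechanically intact resist swelling and can tear or distort.
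4. Wash in fresh changes of water until the gel stops growing. Residual salt keeps it below its full size.
5. Immunolabel in buffer, then wash out unbound antibody. Shrinkage here is normal and reversible, because salt screens the charges on the polymer.
6. Return the gel to water until its size is stable, and keep it wet during imaging. A gel that is still swelling or drying changes scale as you work.
7. Register the final images to the overviews. Divide each final landmark distance by its original value to obtain the expansion factor, and inspect the remaining mismatch for local distortion.
8. Divide ciliary widths by that measured factor, since individual gels depart from the nominal fourfold.

If a gel swells poorly, check the denaturation, water changes, cross-linker amount and sodium acrylate quality.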